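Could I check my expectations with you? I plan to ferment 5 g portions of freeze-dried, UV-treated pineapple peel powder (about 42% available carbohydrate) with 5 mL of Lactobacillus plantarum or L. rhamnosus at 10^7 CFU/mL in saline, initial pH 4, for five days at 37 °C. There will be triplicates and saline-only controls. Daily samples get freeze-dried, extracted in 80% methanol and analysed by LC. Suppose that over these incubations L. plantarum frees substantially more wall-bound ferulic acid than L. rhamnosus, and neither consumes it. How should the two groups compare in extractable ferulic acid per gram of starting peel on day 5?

Ferulic acid esterified to wall polysaccharides stays largely in the residue during extraction with 80% methanol, whereas the free acid dissolves readily. The extraction therefore distinguishes the two pools of interest. Since neither organism consumes the released acid, it should accumulate, and freeze-drying should retain it because it is essentially nonvolatile.

One concern is that conditions will drift. Each portion contains about 2.1 g of available carbohydrate with only 5 mL of liquid, making a concentrated, moist solid that starts at pH 4 and may acidify further. Growth and esterase activity could slow well before day 5. However, the stated difference in release already applies to these incubations, so such drift affects its size and timing without undoing it. To erase the difference, acidity would have to destroy or rebind much of the freed ferulic acid selectively in one group. Ferulic acid is reasonably stable in mild acid at 37 °C, and these conditions are also too gentle for much chemical hydrolysis of the wall esters.

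A second concern is that unequal losses of dry matter could concentrate one residue more than the other. Those losses should be small when sugar is converted mainly to lactic acid, and expressing the result per gram of starting peel removes the effect, provided each aliquot is scaled to the total recovered dry mass.

On day 5, the L. plantarum group should contain more extractable ferulic acid per gram of starting peel than the L. rhamnosus group. The absolute gap should approximate the additional amount released, multiplied by the extraction recovery. L. rhamnosus should lie at or above the saline control, depending on how much it frees. Because both groups include the peel's original free ferulic acid, the ratio of their totals will be smaller than the ratio of their increases over that control.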